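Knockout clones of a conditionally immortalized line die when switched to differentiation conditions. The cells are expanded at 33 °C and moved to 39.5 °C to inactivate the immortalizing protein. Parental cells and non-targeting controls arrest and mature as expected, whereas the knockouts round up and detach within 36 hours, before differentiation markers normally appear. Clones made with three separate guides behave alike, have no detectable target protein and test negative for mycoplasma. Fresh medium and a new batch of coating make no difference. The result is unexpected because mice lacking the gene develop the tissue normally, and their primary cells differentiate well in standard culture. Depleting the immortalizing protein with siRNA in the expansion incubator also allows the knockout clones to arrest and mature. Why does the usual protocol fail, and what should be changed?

The knockout has most likely made the cells heat-sensitive. Your protocol both inactivates the immortalizing protein and imposes heat stress, and a gene can be dispensable at 33 or 37 °C yet essential at 39.5 °C. The siRNA result, mice and primary cells show that differentiation itself does not need it, while three guides make an off-target effect unlikely.

1. Differentiate at 33 °C using the siRNA, treating controls identically. Use inducible shRNA if you need longer or larger cultures.
2. For a simpler routine, try 37 and 38 °C, which often inactivate temperature-sensitive large T sufficiently. Check survival, loss of EdU incorporation and maturation markers. Withdraw interferon gamma if it drives your construct.
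3. Confirm the cause by putting knockout and wild-type primary cells at 37 and 39.5 °C for 48 to 72 hours. Death of only the warm knockouts implicates heat independently of the immortalizing protein. Without primary cells, warm knockouts already matured by siRNA. Re-expressing the gene should restore survival.

Measure the actual shelf temperature, because half a degree matters in this range. I would not report this as a differentiation defect, but a role in heat tolerance may be worth pursuing, since normally housed mice might never reveal it.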